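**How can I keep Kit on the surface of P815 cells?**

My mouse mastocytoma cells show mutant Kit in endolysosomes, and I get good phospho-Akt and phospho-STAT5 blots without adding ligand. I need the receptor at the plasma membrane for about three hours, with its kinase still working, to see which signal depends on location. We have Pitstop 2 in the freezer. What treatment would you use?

**Best answer:** Use your Pitstop 2 at 50 µM, but add 1 µg/mL filipin with it and keep both on throughout at 37 °C. Without filipin, Kit appears to escape the clathrin block through rafts and gets degraded within your three-hour window, making weaker signals ambiguous. Before reading the phosphoblots, confirm surface staining and check that mature Kit (roughly 160 kDa), corrected for loading, has held steady. The rescue is lightly documented and people's results vary, so compare vehicle, either drug and both in your own P815 stock.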